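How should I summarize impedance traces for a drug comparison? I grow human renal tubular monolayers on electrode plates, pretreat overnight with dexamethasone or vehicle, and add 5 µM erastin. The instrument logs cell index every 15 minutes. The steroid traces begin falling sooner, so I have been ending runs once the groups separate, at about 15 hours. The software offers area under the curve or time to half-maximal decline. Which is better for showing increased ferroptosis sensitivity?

Either could hide a change of direction, and your runs may end before it happens. Dexamethasone lowers glutathione, encouraging early death, but also induces ferritin through its receptor and lowers labile iron. The iron effect apparently can win out, so vehicle wells that look healthier now may look worse by the end of a full day.

1. Keep pretreatment identical and record until control death is extensive. This matters most.

2. Impedance also reflects shape and adhesion, so harvest parallel wells across that period, including floating cells. Score annexin V/7-AAD double-negative cells as alive.

3. For each replicate and time, compute R = live fraction with dexamethasone and erastin / live fraction with vehicle and erastin. Test the treatment-by-time interaction. To claim reversal, you also need R credibly below 1 early and above 1 late. A return to 1 only shows that controls caught up.

4. Back up any late benefit with LDH release and C11-BODIPY oxidation, and show that ferrostatin-1 and deferoxamine prevent death. If cumulative death falls within a group, look for lost cells or regrowth.

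5. Assay glutathione, ferritin heavy chain, and labile iron in both phases, with steroid-only wells included. For iron, apply 1 µM FerroOrange for 30 minutes in serum-free medium and read at once without washing. Ferritin may already be high during sensitization, so a blot cannot settle the question.

6. Try other inducers, each over a suitable period. Protection may extend to sorafenib and FINO2 yet be absent with RSL3 or FIN56, so a negative RSL3 result does not rule it out.

7. Titrate dexamethasone and knock down the glucocorticoid receptor, which should remove protection and weaken ferritin induction. Test iron's role by repletion or ferritin knockdown.

The reversal has only been demonstrated in one line, and the iron account rests on correlation. Let your own measurements decide whether and when the curves cross.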